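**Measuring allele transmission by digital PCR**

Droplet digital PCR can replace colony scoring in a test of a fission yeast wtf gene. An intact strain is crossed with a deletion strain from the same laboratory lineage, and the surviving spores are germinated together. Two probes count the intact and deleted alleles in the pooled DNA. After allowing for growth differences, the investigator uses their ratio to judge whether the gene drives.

The probes cannot reveal why deletion spores survived. Even within one lineage, gene conversion during an earlier cross can turn a wtf paralog into an antidote that weakens or conceals drive. Before mating, therefore, sequence the target's closest paralogs, especially antidote-only ones, in both actual parents. Amplify from unique flanks, read each gene completely, and align it with its reference and the driver to find copied tracts. Replace a suspect stock or delete the locus in both parents. Such events are sparsely documented, so confirm suppression by crossing with and without the suspect.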